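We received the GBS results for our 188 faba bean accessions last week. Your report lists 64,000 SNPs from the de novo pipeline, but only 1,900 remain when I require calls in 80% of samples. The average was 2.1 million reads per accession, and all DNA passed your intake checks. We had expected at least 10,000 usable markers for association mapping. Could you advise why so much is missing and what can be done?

The most likely explanation is that the reads were spread over too many fragments. The faba bean genome is about 13 Gb and mostly repetitive, so 2.1 million reads can sample a different subset of sites in each accession, even with excellent DNA. The 64,000 total therefore includes many SNPs seen in only a minority of samples.

Read counts, depth and missingness for each accession will help separate three possibilities:

1. Coverage is too thin overall. If most loci have only one to three reads per accession, more depth is needed. Resequencing the existing libraries can work if a pilot of about 12 at three to four times the depth sharply increases shared loci. Otherwise, new libraries sampling fewer fragments are better value, for example PstI/MspI if a frequent cutter was used.

2. Weak samples are hidden by the average. If missing calls are concentrated in accessions below roughly 500,000 reads, remove those before applying the 80% filter, and have them repeated.

3. The assembly or filters are discarding good data. Suspect this if depth is adequate but calls remain patchy. Aligning to the published Hedin/2 reference genome and keeping confidently mapped reads should help with split loci and repeats.

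I recommend starting with that realignment in any case, as it needs no laboratory work. For inbred accessions, accept calls from two or three reads, retain SNPs called in at least 50 to 60% of samples with minor allele frequency above 5%, and impute with Beagle. Mask some confident calls to check accuracy. For heterozygous or pooled material, use genotype likelihoods instead, because shallow calls miss heterozygotes.

This may not reach 10,000 reliable markers. If it falls short, compare the cost of further GBS with a faba bean SNP array or targeted SPET genotyping, both of which give much more complete data.

Please keep any remaining DNA, and send us your filter settings and whether the accessions are inbred so that we can plan the reanalysis.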